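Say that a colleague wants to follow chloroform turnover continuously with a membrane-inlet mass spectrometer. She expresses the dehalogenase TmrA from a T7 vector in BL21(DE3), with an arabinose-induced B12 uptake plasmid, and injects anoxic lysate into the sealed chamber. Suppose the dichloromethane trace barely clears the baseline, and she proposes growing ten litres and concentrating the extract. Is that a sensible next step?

The slope of that trace reflects working enzyme, which must carry cobalamin and two [4Fe-4S] clusters, and the TmrA activity in a lysate depends heavily on the strain that made it. Ten litres would only supply more weak extract. Expression from a trc promoter in DH5α should give over ten times the product of her present system, even with native B12 uptake alone.

She should move the gene into pTrcHisA and transform DH5α with it and pRSFDuet-BtuCEDFB. That uptake plasmid is nominally T7-driven, yet it roughly doubles TmrA's cobalt content and activity in this strain, which has no T7 polymerase.

She can grow the cells in Terrific Broth with ampicillin and kanamycin, adding 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, she should chill and seal the culture, purge it with nitrogen for an hour, and add cysteine, ammonium ferric citrate and 1 mM IPTG. After 12 hours at 15 °C, she should lyse anoxically and take that extract to the spectrometer.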